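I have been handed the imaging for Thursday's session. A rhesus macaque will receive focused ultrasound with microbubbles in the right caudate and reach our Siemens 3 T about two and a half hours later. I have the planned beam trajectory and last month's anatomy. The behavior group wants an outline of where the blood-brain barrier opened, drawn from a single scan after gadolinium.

Most people would repeat the MPRAGE, but faintly enhancing gray matter blends into its strong tissue contrast. FLASH would flatten the background, yet I could end up tracing bright vessels. I also need the blood dark.

So I will use T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo. Moving blood loses signal along its echo train, while leaked gadolinium stays bright. I will start from the vendor's T1 preset, with TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels.

MPRAGE goes before contrast, for registration. Then I will inject 0.1 mmol/kg, scan at a fixed delay chosen in piloting, register, and trace along the entire beam, including the putamen. Large vessels should be dark and the left caudate free of similar foci. Slow veins and choroid plexus can still be bright, so each candidate gets viewed in three planes.

The evidence is mostly visual, and other labs' results are mixed. I will add a post-contrast gradient echo to our first sessions, alternate the order, and compare contrast-to-noise.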